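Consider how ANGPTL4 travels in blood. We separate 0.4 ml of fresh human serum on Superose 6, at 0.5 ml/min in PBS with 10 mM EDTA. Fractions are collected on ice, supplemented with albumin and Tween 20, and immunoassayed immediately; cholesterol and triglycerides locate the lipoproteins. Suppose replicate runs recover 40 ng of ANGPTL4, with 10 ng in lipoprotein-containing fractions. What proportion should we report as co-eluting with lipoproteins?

We start with 10 ng out of 40 ng, or 25%. If that turned out to be wrong despite agreeing replicates and tidy lipid peaks, where would we look? We would need something that moved ANGPTL4 the same way every time, before the fractions were collected.

One candidate is lipolysis. Lipases could digest triglyceride-rich particles during clotting or separation and release bound ANGPTL4. EDTA would not reliably stop them, and the ice comes only after the column. But to turn a true 50% into 25%, half the bound protein would have to leave the lipoprotein fractions altogether, which would take extensive remodelling. Lipoprotein lipase and hepatic lipase are mostly held on vessel surfaces, and serum taken without a heparin injection has very little activity. Our serum is fresh, and a standard column of roughly 24 ml takes under an hour at this flow rate. Substantial lipolysis is therefore unlikely, and a slight shift between lipoprotein classes would leave our total unchanged.

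Next we can ask whether the assay misses protein in some fractions. Adsorption to tubes or masking by lipid could distort the ratio, but albumin, Tween and immediate measurement all work against that, and we have no sign of a selective loss.

Finally, we could misread a correct number. Free ANGPTL4 oligomers can overlap HDL in size, and weak complexes can dissociate on the column. That would matter if we claimed to know the fraction physically bound in blood, but we are asked only about co-elution, which we measure directly.

So we report that 25% of the recovered ANGPTL4, 10 of 40 ng, co-eluted with lipoproteins under these conditions, with the other 75% eluting outside those fractions.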